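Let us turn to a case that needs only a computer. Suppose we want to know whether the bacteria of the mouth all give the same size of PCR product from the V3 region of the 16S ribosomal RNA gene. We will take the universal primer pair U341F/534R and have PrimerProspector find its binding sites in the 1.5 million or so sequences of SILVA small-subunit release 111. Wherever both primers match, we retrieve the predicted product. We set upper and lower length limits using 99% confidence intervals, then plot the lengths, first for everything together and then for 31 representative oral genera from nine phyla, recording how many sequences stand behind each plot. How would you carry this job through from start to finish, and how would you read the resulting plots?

We notice first that SILVA reflects what people have chosen to sequence, mistakes included. Could that create our pattern? Uneven sampling changes peak heights in the pooled plot, but plotting each genus separately largely removes that influence. Sequencing errors typically add or remove a base or two in scattered records, whereas V3 stem-loops differ between lineages by as much as roughly 25 bases. Neither effect could plausibly give whole genera distinct, consistent lengths.

We therefore go ahead, scoring both primers, keeping correctly oriented pairs and extracting each product, with primers consistently included in its length. We trim lengths outside the 99% limits of the distribution, draw the pooled histogram, then split by genus, labelling each plot with its sequence count.

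We expect products of roughly 170 to 200 base pairs, gathered in a few clusters. A narrow peak means that a genus has a characteristic length, while several well-populated peaks indicate variation within it. Peaks at different positions in different genera tell us that oral bacteria do not all give the same size of product.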